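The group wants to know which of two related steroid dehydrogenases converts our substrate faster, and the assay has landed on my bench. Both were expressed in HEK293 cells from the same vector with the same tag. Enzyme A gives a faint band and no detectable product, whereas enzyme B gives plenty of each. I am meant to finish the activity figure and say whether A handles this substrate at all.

I must first try both coding sequences in another vector with a different 5′ untranslated region, carrying over the tags and Kozak sequences. Our present backbone could be limiting A much more than B, even though they share it. Scoring A as inactive would then mistake a shortage of enzyme for a lack of catalysis, and dividing undetectable product by a faint band would fix nothing.

I will set up the four transfections together and repeat them with separate plasmid preparations. Once diluted lysates confirm that the bands are measurable, I will work out loading-adjusted A/B for each backbone. A value moving toward one would tell me A can accumulate as well as B. There is too little evidence to count on this, so the blot has to decide.

For the figure, I will choose constructs that give comparable measured protein, even if their backbones differ. I will subtract product formed by control cells and confirm that a normally expressed catalytic mutant gives only background. B may still be faster, but abundance would no longer explain it.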